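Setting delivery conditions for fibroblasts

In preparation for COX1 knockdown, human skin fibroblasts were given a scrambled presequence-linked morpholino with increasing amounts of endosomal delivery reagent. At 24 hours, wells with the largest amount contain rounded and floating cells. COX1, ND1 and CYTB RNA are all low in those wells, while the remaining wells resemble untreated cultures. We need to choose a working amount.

1. Check which oligomer the cells received, because that determines how to read the RNA. One that blocks COX1 translation can quickly and selectively deplete the message in living cells, and that should not be mistaken for toxicity. Internal-site oligomers and treatment of isolated mitochondria do not produce this loss. These wells received a scrambled oligomer, so no targeted block is involved.
2. Treat the highest amount as toxic. Detachment together with a broad RNA decline is ordinary evidence of damage.
3. Count viable cells at the lower amounts, including wells with delivery reagent alone, because appearance can miss mild injury.
4. Choose an amount that preserves viability and transcript levels, so that later knockdowns start from healthy cultures. No further RNA controls are needed for this decision.
5. When you move to a blocking oligomer, label new proteins to confirm that it works, and measure each target's RNA yourself. Transcripts respond differently, and the proposed link to impaired translation is unsettled because ribosome inhibitors give mixed results between labs.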